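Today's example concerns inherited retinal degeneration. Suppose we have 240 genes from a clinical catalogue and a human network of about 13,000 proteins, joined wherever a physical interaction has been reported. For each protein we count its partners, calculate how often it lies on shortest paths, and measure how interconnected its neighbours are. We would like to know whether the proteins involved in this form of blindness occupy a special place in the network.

You might reach for random genes as a baseline. But think about what retinal disease genes do. Many build cilia, transmit light signals or splice RNA, and each job has its own wiring. A random baseline mixes that wiring up with disease, usually exaggerating the difference and sometimes reversing it. Screening systematically won't separate them, and neither will matching degree. We need non-disease genes doing the same jobs.

First, collect Gene Ontology biological process annotations and their ancestors. Discard electronic ones, and those inferred from physical interactions, which would make our argument circular. Retain terms covering at least 500 genes whose children each cover fewer, moving that threshold until you have several dozen.

Second, keep only annotated network genes, and bar retinal and related disease genes from the control pool.

Third comes the heart of the matter. You cannot sample function by function, because a gene chosen for cilia may also count towards transport and signalling. Instead, draw a random set S the size of the disease set D. Calculate Σₜ(Dₜ − Sₜ)², where Dₜ and Sₜ count genes carrying term t. Propose trading a random member for a random pool gene outside S, and accept only if that distance drops. Stop at zero or 100,000 proposals, confirming that it has flattened. Start afresh until you have 1,000 sets, and draw unmatched sets from the same pool.

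Fourth, check your work. Matched sets should have far smaller distances, reproduce the mean number of terms per gene, and differ from one another. Repeat with finer terms.

Finally, plot disease quantiles against both controls across the interquartile range. At each quartile, p is the fraction of control sets at least as extreme. Report both comparisons. A difference that fades is consistent with functional composition. One that remains exceeds what these annotations explain, but it doesn't prove causation, and we haven't dealt with unannotated genes or unusually well-studied ones.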